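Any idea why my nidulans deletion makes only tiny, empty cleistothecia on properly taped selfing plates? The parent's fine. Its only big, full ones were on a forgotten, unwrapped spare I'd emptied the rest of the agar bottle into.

My best bet is that your mutant needs the intermediate aeration of that spare: deep agar with an unsealed lid. Taping suits a normal strain, but hmbB deletions, for example, make tiny, nearly barren cleistothecia on both taped and ordinary unwrapped plates, and some full-sized ones on deep, unwrapped plates. The small air space probably restricts oxygen just enough, though that needs checking for your strain. It could also need the extra nutrients of a thicker pour or, since a forgotten plate is usually older, simply need longer.

Test these in one round. Pour 90 mm plates at 25 ml and 40 to 45 ml from one batch of the same medium, and incubate each depth both taped and unwrapped, in triplicate, with the parent alongside. Use equal point inocula and keep them dark at 37 °C, with a tray of water to limit drying. If the spare sat somewhere cooler or lighter, put a deep, unwrapped set there too. At two, three and four weeks, open one plate per condition, crush ten of the largest cleistothecia and look for red ascospores. Search the colony edge especially. Plate some spores each time, since viability may fall as numbers rise.

If only deep, unwrapped plates work, that fits intermediate aeration, so make them your routine. Rescue on unwrapped plates at both depths means it just needs more air, rescue on both kinds of deep plate points to nutrition, and everything filling eventually means a delay.

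Keep that spare, and harvest it now. Roll a few cleistothecia clean on 3 to 4% water agar, crush them separately in sterile water, plate generously in case viability is low and check the progeny by PCR for the deletion and the wild-type allele. An unwrapped plate could have picked up another strain. Retest a few confirmed deletion progeny under tape, since good fruiting there would suggest a suppressor.

If nothing reproduces the rescue and you just need ascospores, cross to a fertile marked strain and genotype the progeny. If it does repeat, you have a useful conditional phenotype, and complementation will show whether it belongs to your gene.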